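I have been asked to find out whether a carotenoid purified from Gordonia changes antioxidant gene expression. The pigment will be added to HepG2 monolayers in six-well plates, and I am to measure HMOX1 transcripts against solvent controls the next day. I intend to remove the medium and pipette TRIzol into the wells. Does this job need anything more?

The name Gordonia makes me pause. To get RNA from that bacterium or from Rhodococcus, both of which have a mycolic acid envelope, I would use 40 mg/mL lysozyme for an hour at 37 °C and then an RNA Solo column. Here, though, Gordonia only supplies the pigment. My RNA comes from human cells, which have no wall and dissolve readily in TRIzol. I will add 1 mL directly to each drained well and continue with the usual chloroform separation and isopropanol precipitation.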